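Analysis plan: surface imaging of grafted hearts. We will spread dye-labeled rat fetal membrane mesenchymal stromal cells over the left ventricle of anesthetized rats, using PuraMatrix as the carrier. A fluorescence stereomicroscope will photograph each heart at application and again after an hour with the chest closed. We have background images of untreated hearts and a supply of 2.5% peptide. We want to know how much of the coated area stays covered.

Coverage depends on preparation, so only coats made from unneutralized peptide will enter the analysis. Raising the peptide to pH 7 with NaOH forms aggregates and increases cell death. Sonicating them restores survival, but that material leaves a beating heart within an hour, even when it clings to glass. Left acidic, the mixture sits at pH 4–5, which these cells tolerate for an hour.

For 100 µL at 0.9%, we will combine 36 µL of stock, sonicated only to thin it, with 14 µL of 36% sucrose. Once the heart is exposed, we will gently add 50 µL of cells in Hanks' balanced salt solution and drip on 80 µL, carrying about one million cells. Final peptide must stay within 0.8–1.0%, since weaker gels hold poorly and 1.2% harms cells.

The endpoint is fluorescent area at one hour divided by initial area, at matched exposure and orientation. Dye does not prove survival, so spare mixture will receive dead-cell staining at 10 and 60 minutes, alongside cells in saline.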